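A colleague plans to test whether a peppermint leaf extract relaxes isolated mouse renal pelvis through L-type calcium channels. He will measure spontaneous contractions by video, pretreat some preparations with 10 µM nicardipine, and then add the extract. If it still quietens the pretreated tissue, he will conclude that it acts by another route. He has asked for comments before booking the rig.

The plan treats nicardipine as a stand-in for all L-type blockers, and in this tissue it cannot serve as one. Contractions largely persist in 10 µM nicardipine, yet 10 µM isradipine reduces or ends them. By his logic, even isradipine might be classed as acting by another route. Switching bottles and merely matching the extract to isradipine would be no more decisive.

He should first compare nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle in separate preparations. After each baseline, he should cover 1 nM to 10 µM in tenfold steps, leaving ten minutes before every five-minute recording. The extract needs its own dilution series and solvent control. Contraction rate and wall movement should be expressed relative to baseline throughout.

If both dihydropyridines suppress contractions at submicromolar concentrations, he has support for an L-type-dependent rhythm, though the extract's target would still need a direct test. With the expected disagreement, he should report the extract's effect beside those of the named drugs, without a channel. I recommend running this comparison before any pretreatment experiment.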